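A chemist growing fluorescent gold clusters inside albumin would naturally assume that defatted albumin, being cleaner, makes the better template. Yet it gives slightly dimmer clusters. Ordinary albumin carries fatty acids that boost the emission, probably by making the clusters' surroundings stiffer or less polar. So part of what a highly pure material seems to do can belong to something travelling with it. Now take that thought into the mouse room.

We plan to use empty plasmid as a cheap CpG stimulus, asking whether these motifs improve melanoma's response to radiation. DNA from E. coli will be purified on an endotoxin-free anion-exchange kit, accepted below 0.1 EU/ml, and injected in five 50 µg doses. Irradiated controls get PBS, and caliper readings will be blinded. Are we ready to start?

Notice that we'll inject a biological extract and draw a conclusion about just one of its components. Anything that survives purification is dosed along with it, and a buffer control can't tell them apart. The plasmid is our albumin, and an endotoxin test says as little about other bacterial stimulants as protein purity says about fat. We could easily overrate CpG.

And kit-purified empty vector can slow melanoma despite passing that test. Triton X-114 extraction takes away most of the effect without changing a single base. The evidence is thin, but an unidentified immunostimulant is the probable cause.

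So we aren't ready. The chemist is happy to keep the passenger, whereas we need ours gone. Extract three times with 0.03 volumes of equilibrated Triton X-114, giving each round 15 minutes on ice, ten at 37°C and a room-temperature spin. Precipitate the final upper phase. Then pilot PBS against kit-only and extracted DNA from one batch, and consider CpG only for the delay that remains.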